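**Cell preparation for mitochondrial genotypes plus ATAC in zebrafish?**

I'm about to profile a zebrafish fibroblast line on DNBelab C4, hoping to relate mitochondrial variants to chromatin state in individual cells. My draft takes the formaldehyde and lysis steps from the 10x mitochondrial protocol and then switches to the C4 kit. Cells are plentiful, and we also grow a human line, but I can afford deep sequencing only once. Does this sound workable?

**Best answer**

Try cold absolute methanol before spending that budget. On C4, formaldehyde can leave mitochondrial DNA at a fifth of fragments or less, as it does in some mammalian lines, where methanol gives around two thirds and stronger transcription start site enrichment. Fish cells need their own check.

Mix your two lines, give half each fixative, and use matching lysis and shallow sequencing. For the methanol half, incubate in 1 mL, precooled, for 10 minutes on ice, then pellet and rinse with cold PBS at 300 × g. Permeabilize for another 10 minutes on ice in 100 µL of 0.1% NP-40, 1% BSA, 3 mM MgCl₂, 10 mM NaCl and 10 mM Tris-HCl pH 7.5. Dilute with 1 mL of detergent-free buffer at pH 7.4, spin, and wash twice at 400 × g. Spins take 5 minutes at 4°C. Make libraries and align with nuclear mitochondrial copies masked.

Choose methanol for the deep run if unique mitochondrial fragments per cell increase, nuclear counts and start site enrichment stay adequate, and mitochondrial crossover between species is about 1% or less.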